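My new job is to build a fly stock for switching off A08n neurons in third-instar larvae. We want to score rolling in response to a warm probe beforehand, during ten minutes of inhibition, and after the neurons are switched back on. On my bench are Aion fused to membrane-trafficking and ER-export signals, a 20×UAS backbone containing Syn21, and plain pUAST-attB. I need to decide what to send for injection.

The tempting choice is the 20×UAS backbone, since more channel ought to mean better silencing. But this Aion already reaches the membrane efficiently, and extra expression can weaken nociception without any activating light. That would leave less rolling to suppress and no normal state to return to. The larvae could still respond to blue light, so successful inhibition wouldn't warn me.

I'll send the 5×UAS pUAST-attB version, without Syn21, for insertion at attP2. If we can afford two lines, both strengths go into that site.

My first assay will compare dark-reared, retinal-fed larvae against parental and no-retinal controls. The defect's cause is unknown and its generality is uncertain, so this comparison decides. Abnormal rolling means looking for light leaks and reducing expression. Only normal rolling with poor silencing justifies going stronger.

Then I'll give 30 seconds of 460 nm light at 0.08 mW/cm² and look for reduced rolling through ten minutes. Separate larvae will get an immediate reset with 595 nm at 7 mW/cm² to confirm recovery.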